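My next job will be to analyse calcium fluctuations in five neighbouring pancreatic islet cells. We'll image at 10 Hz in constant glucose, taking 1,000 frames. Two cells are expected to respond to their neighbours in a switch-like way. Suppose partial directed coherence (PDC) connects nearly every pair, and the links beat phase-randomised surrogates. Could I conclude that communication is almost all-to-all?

I would be deciding the shape of each response and letting the data choose only its size. If the shape is wrong, the sizes have to make up the difference. I remember that polymer films flattening on a slippery coating get assigned too low a viscosity when the model forbids slip, since the extra speed must be credited to something.

My forbidden behaviour is switching, because PDC is linear. It would probably credit those responses to other cells that happen to carry related information. I could then call a sparse circuit densely connected, with mistakes well beyond the two switching cells. Surrogates wouldn't reassure me, since such false links can pass them.

The evidence comes from small simulations, and other groups' findings are inconsistent, so I need to check this for islets. I'll compute partial mutual information on mixed embedding (PMIME), which allows nonlinear responses, over all plausible delays. If it gives a much sparser, different network, I'll distrust the entire PDC result. But islets oscillate, and frequency-specific coupling can defeat PMIME. I'll therefore score both on about 100 simulations each of known linear, switch-like and band-limited networks. If coupling appears both nonlinear and frequency-specific, I'll report the wiring as unresolved.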